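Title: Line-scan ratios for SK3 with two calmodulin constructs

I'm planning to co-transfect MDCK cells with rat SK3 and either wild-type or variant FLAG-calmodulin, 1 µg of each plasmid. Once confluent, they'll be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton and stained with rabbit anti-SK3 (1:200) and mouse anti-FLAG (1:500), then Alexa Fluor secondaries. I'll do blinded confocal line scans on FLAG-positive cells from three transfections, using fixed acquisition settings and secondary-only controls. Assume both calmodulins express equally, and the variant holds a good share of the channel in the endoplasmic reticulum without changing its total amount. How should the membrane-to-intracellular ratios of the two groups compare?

The variant group should have the lower membrane-to-intracellular ratio. With total SK3 unchanged, channel held in the endoplasmic reticulum is lost from the surface and added to the interior, so the numerator falls while the denominator rises.

The antibody could also recognise any SK3 that MDCK cells make themselves, and secondary-only controls wouldn't reveal that. To hide the difference, though, native channel would have to rival the transfected protein in abundance and stay at the membrane despite the variant. Plasmid-driven expression normally far exceeds native channel levels, and you are selecting FLAG-positive cells, most of which will have taken up both plasmids. Any native contribution is also common to both groups, so it might narrow the gap slightly but wouldn't reverse it.

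The prediction therefore holds. Wild-type cells should show sharper SK3 peaks at the cell borders, while variant cells should show weaker peaks and more reticular, perinuclear signal. Keep your lines clear of the nucleus, average the cells within each transfection, and compare the groups across the three transfections.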